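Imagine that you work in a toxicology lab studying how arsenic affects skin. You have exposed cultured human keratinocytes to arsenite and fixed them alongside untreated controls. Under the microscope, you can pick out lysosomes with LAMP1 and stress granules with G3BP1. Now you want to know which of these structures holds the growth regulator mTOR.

Choose an mTOR antibody for each compartment, because a single one can miss a whole pool even after passing a knockdown test. Stain one coverslip with Cell Signaling 7C10 and LAMP1 to see lysosomal mTOR. Stain an identically treated coverslip with Santa Cruz sc-1549-R and G3BP1 to see granule mTOR. They need separate coverslips because both come from rabbits. Repeat this for your controls, and measure each signal against its own neighboring cytoplasm. The evidence for this selectivity is qualitative, so verify both patterns in keratinocytes, including their loss when you deplete mTOR.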